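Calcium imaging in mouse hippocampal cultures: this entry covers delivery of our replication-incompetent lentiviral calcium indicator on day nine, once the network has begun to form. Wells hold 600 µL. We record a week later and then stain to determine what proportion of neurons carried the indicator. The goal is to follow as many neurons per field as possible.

1. Dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL on the day. Neurons this old have a hyaluronan-rich matrix that appears to hinder particles, so vector alone misses cells. Divide the units required by the lot's U/mg to find the milligrams.
2. Leave 400 µL of conditioned medium, less the vector volume. Add 200 µL of warm enzyme, then vector, and rock. This gives 30 U/mL. Go no higher, since 100 U/mL can injure young cultures.
3. Leave the mixture for at least 48 hours so digestion and entry can proceed together. Then replace a third of the medium twice weekly.
4. After seven days, score indicator expression among NeuN-positive cells to exclude glia.
5. On first use, compare 0, 10 and 30 U/mL, staining spare wells with propidium iodide and Hoechst after three and seven days. Extra death is not expected, but the evidence is limited and comes from rat cortex.
6. Compare calcium activity too, because hyaluronan influences synapses. Reduce or omit the enzyme if activity shifts, and treat all experimental groups alike.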